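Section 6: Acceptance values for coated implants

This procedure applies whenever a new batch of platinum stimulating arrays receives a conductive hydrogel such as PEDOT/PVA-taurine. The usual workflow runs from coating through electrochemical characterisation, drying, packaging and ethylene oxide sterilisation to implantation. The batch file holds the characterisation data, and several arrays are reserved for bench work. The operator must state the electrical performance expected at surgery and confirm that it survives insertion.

Characterisation comes before drying and sterilisation in this workflow, so the file describes a coating that has yet to be processed. For PEDOT/PVA-taurine, the charge injection limit (CIL) at surgery will probably be lower. The supporting data are few and do not identify a cause, so test each coating and process as follows.

1. Give the reserved arrays 24 hours in buffered saline to hydrate, then measure impedance, charge storage capacity and CIL.
2. For CIL, deliver charge-balanced biphasic pulses at one phase width, such as 100 microseconds, because the limit depends on duration. Take the final cathodic voltage minus the immediate access voltage as the polarisation. Multiply the current that drives it to −0.6 V against Ag/AgCl by the phase width, and divide by geometric area.
3. **Measure the same arrays again after drying, sterilisation, aeration and complete rehydration.** Keep all settings fixed. An unchanged storage capacity is no reason to skip the pulses, as it can conceal a reduced CIL.
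4. Include controls that are dried and rehydrated without sterilisation. Otherwise the two treatments cannot be told apart.
5. Derive acceptance values and tolerances from the sterilised arrays, because they match what the surgeon receives. Report the change as each array's mean CIL afterwards divided by its mean beforehand. There is no established factor to borrow.
6. Advance test arrays into 0.6% agarose at 2–6 mm/s, and take readings in the gel and after removal. CIL should stay near the sterilised baseline. Using the fresh value would make processing losses look like insertion damage.
7. Look for lifted coating, which electrical tests can overlook. Passing in agarose does not guarantee survival in tissue, so prefer low-swelling formulations, inserted dry and only once.
8. Check polarisation at the intended pulse width once the device is implanted, since bench values do not define safety in tissue.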